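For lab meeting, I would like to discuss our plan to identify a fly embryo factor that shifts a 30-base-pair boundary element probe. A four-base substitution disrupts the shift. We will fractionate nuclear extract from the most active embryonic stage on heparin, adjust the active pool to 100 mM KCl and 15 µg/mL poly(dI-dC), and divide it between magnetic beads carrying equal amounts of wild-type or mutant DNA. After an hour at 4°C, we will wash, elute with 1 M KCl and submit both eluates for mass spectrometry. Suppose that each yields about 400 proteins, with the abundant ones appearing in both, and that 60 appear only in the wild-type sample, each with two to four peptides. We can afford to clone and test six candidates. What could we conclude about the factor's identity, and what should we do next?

The tempting reading is that the factor is among the 60 proteins unique to the wild-type sample. However, identifications with two to four peptides lie near the detection limit, where proteins come and go between identical runs. The factor could equally be in the shared list, since a specific binder can also stick to mutant DNA at 100 mM KCl, and presence alone conceals enrichment.

It might not be in either eluate. The stage and heparin pool were chosen for activity, so inactive starting material is unlikely, and equal DNA loading removes one source of bias. But nothing establishes where the activity went afterwards. It could have remained with the poly(dI-dC), left in the washes or been crowded off by abundant binders. Retention after 1 M KCl is less likely, because that much salt disrupts most protein-DNA binding.

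Finally, one shifted band need not mean one polypeptide. If binding requires several subunits, even correct clones would fail when tested singly.

These results would therefore identify no factor and would not justify choosing six clones. The next step should be to repeat the purification while following the shift through input, flow-through, washes and desalted eluates from both resins. Wild-type beads should preferentially deplete the activity and release it on elution. Once competitor and washes are adjusted to achieve this, the active eluate should be returned to binding conditions and divided between fresh wild-type and mutant beads. Quantitative mass spectrometry of replicate preparations can then rank all proteins, including shared ones, by enrichment and agreement with activity.

The best six should be expressed together as well as singly and tested against both probes, with components omitted one at a time if only the mixture binds.

Most of the original 60 will very probably fail to reproduce. A much shorter list containing the factor is a reasonable expectation if activity survives both rounds, although whether it is one protein or a complex remains open.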